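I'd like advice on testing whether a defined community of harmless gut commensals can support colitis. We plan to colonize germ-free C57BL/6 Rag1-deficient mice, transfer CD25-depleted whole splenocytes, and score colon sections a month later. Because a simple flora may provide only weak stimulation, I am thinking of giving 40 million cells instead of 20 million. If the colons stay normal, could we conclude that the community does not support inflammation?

You couldn't conclude that from the high dose alone, because the inoculum itself might keep the colons healthy.

In specific pathogen-free C57BL/6 Rag2-deficient mice, going from 20 to 40 million CD25-depleted splenocytes turns severe colitis into no colitis. The protection requires B cells, residual CD25−Foxp3+ Tregs and a large conventional CD4 pool, all of which your proposed transfer would supply. Your host and flora lie outside the conditions where this is established, so settle the dose in your own animals first.

1. Colonize age- and sex-matched recipients, verify the community, and assign them randomly to two groups, spreading each group across cages.
2. Make one batch of depleted splenocytes. Check CD25 removal and work out the absolute CD4+CD25− count, which should be near 3 million per 20 million splenocytes.
3. Give one group 20 million cells and the other 40 million, intravenously on the same day.
4. Establish humane endpoints and watch both groups carefully. In the Rag2 model, the smaller dose kills most animals within four to five weeks.
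5. Collect tissue on day 28, or sooner where welfare requires, and conceal group identity from the scorer. Don't substitute weighing for histology, as growing mice can have severe lesions.

If 40 million gives less inflammation, you have detected the reversal, although the comparison says nothing about its mechanism. Run the main experiment with 20 million. If you need the greater T cell number, strip out B220+ cells along with CD25+ cells, inject 20 million of what remains, and confirm colitis in sections from your hosts.

If 40 million gives definite colitis that matches or exceeds the lower dose, keep your original plan.

If neither produces disease, hold off on a verdict about the community. Recheck the depletion and colonization, then repeat the transfer with fewer cells.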